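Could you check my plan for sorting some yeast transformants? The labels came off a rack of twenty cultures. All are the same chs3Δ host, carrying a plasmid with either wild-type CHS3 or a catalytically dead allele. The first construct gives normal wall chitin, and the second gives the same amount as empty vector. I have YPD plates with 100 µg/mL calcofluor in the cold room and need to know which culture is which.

Use the plates you have. Buffered synthetic medium at about 50 µg/mL matters when you are seeking modest chitin restoration among different trafficking mutants, whose other defects can cause sensitivity on high-dose YPD. Your cultures share one host and have either full or no Chs3p activity, so there is no weak effect to miss and no second mutation to mislead you. Spot tenfold dilutions with and without dye, beside known examples of both constructs. After two to three days at 30°C, score inhibited cultures as wild-type CHS3 and resistant ones as the dead allele.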